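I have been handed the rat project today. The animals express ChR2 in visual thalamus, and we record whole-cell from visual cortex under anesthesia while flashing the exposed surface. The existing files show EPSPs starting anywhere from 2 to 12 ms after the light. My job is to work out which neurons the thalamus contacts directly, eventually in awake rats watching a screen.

My instinct is to borrow micromolar tetrodotoxin (TTX) and 4-aminopyridine from slice work. But that dose could leave deep relay cells spiking, and in vivo, brightly lit terminals can release transmitter in TTX alone. I have no reason to start with a convulsant.

I will measure baseline onsets with 2 ms pulses at about 20 mW in a 400 µm spot. Then I will put 1 mM TTX on the cortex, wait until current steps fail to trigger spikes, and stimulate again. Surviving EPSPs are direct, and lost ones mean no detectable direct input. I also need glutamate blockers on a few survivors, and histology to exclude local opsin-expressing cell bodies.

About 15 cells should let me choose a pre-drug latency boundary, probably near 5 ms. The awake sessions can then run without drugs at the same light settings, unless the groups overlap substantially.

The support for this comes from mouse motor cortex, and rat cortex is thicker. I will therefore check that the known layer 4 input survives. If it fails, I will examine light delivery and expression before considering 4-aminopyridine.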